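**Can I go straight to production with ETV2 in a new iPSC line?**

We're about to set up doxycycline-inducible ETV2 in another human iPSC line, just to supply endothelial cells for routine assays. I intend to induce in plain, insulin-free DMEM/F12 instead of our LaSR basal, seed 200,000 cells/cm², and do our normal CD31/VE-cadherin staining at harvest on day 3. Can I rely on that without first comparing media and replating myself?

Yes. Those are working settings for ETV2 in human pluripotent cells, and the right default when you aren't running a comparison. LaSR basal masks much of what ETV2 can do. Plain DMEM/F12 roughly triples conversion, to around nine cells in ten, with no replating needed.

You would need to test both medium and day 2 replating before ranking or rejecting factors, since poor conditions can make a good one look useless. You're simply using an established one. Leave out insulin, which lowers conversion, and harvest on day 3 as planned.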